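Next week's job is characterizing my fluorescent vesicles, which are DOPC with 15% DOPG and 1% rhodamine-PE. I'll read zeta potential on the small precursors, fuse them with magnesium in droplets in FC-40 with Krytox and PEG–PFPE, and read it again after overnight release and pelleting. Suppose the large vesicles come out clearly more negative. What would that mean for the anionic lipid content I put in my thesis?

It would probably reflect extra DOPG. This workflow retains DOPC and rhodamine-PE about a third as well as DOPG, which works out to more than double the DOPG fraction I weighed. Writing 15% would be wrong.

But I can't turn millivolts into a lipid ratio. Krytox is anionic too, and any residue could push the reading the same way. I need to measure the lipids themselves.

That means keeping some precursors and submitting them with the product for LC-MS/MS, both containing EquiSPLASH standards at 0.05 μg/mL per lipid. I'll divide standardized signals, after by before, and scale to DOPG to get retentions r, accepting a rougher value for the unmatched dye. Starting fractions multiplied by r and rescaled to 100% give my composition.

If it has moved and I still need 15%, my first attempt will be a pilot richer in DOPC and dye, using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ) for targets tᵢ. I'll hold the procedure steady and recheck ratio, size and count. The thesis gets the LC-MS/MS composition, with zeta potential listed separately.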